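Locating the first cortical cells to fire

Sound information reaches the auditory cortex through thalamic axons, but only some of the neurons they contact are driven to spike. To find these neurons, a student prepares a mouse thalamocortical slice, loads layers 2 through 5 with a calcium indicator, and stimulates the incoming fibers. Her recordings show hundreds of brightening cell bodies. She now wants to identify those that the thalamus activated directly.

Most of these cells probably fired during an UP state, a self-sustaining network burst that imaging cannot separate from direct responses. Reducing the current seldom helps. UP states are often easier to evoke than short-latency spikes, so the direct responses fade before the bursts do.

She should instead find a current at which four pulses at 40 Hz dependably elicit UP states, recognized as sustained multiunit firing in layer 5. Holding it constant, she replaces normal ACSF with a high-divalent version (4 mM CaCl₂ and 4.2 mM MgCl₂, lacking phosphate and sulfate). The bursts must cease while the early field potential stays the same. Persistent bursts mean trying less current in both solutions.

She then maps in high divalents, averaging at least nine burst-free trials and retaining cells whose ΔF/F surpasses three baseline standard deviations over some 130 ms. Washout should restore the bursts.

The solution raises spike threshold and may conceal some targets, and patching is needed to confirm monosynaptic timing. Since support for the threshold order is slight, she should also test it with graded currents.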